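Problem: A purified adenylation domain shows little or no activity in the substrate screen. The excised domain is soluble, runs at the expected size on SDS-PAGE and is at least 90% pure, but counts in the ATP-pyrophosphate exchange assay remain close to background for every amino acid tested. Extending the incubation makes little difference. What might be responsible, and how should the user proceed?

The likeliest cause is a domain that is soluble but inactive, because it was trimmed too closely or lacks a partner. First, however, run a known active domain with the same reagents, both alone and mixed with the test protein. If it fails alone, replace the ATP and labelled pyrophosphate, and check the magnesium and charcoal. If only the mixture fails, suspect contaminating pyrophosphatase or an inhibitory buffer component, and repurify by ion exchange and gel filtration.

If both controls work, rescreen the whole panel by hydroxylamine trapping before recloning. Exchange needs adenylation to run backwards, so an active domain can be silent, though how often is unclear. Trapping needs only the forward reaction. Incubate 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM magnesium chloride and 150 mM hydroxylamine in 75 mM Tris, all at pH 8, for 16 hours at 30 °C. Add an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin, and read at 540 nm against no-enzyme and no-amino-acid controls. Alternatives are a hydroxylamine-coupled pyrophosphate release assay, or loading of the holo carrier protein by intact mass spectrometry.

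If that also fails, check that the construct includes the whole C-terminal subdomain, with the catalytic lysine of motif A10. Reclone with boundaries extended into the linkers, or as the adenylation-thiolation pair or whole module. Elution in the gel filtration void indicates aggregation, which expression at 16 °C or an MBP fusion may cure.

For a bacterial domain, look for an MbtH-like gene in the cluster or genome and co-express it. Many domains need this partner, so try it alongside recloning.

The true substrate may also be absent from the panel. Use the product structure and neighbouring genes to choose nonproteinogenic amino acids, hydroxy acids or aryl acids, and test them at 1 to 5 mM with about 5 µM enzyme.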